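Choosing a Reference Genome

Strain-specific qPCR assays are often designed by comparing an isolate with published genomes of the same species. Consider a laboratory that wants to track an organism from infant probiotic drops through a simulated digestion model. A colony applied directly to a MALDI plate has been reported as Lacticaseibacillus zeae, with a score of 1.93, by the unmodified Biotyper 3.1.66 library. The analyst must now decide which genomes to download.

Most analysts would begin with L. zeae and its neighbor L. casei, and would probably be designing against the wrong species. With this preparation and library, probiotic isolates matching L. zeae between 1.7 and 2.0 are usually L. rhamnosus. Its thirteen reference spectra do not ensure a correct match.

Begin instead with an L. rhamnosus PCR, using that species as the positive control and L. zeae, L. casei and L. paracasei as negatives. Because the tendency is only thinly documented, verify the result by an independent assay, and then select genomes of the confirmed species.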